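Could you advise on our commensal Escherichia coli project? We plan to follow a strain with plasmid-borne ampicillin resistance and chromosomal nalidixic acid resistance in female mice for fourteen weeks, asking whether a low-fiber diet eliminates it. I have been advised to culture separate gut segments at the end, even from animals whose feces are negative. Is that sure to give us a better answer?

Yes, it will tell you whether culturable bacteria are detectable inside those animals, which feces cannot settle. Without it, any carrier with negative feces gets scored as cleared. Such carriage lasts two to three months with derivatives of one Klebsiella pneumoniae strain in streptomycin-pretreated male mice. Your E. coli may or may not do the same.

Hold both diet groups to week fourteen. Take fresh feces, then collect proximal intestine, ileum, cecum and colon contents into separate weighed tubes. Plate dilutions on ampicillin and also on nalidixic acid, because losing the plasmid would otherwise look like losing the organism. Include uninoculated and actively shedding controls, and verify the colonies.

Give loads, detection limits and the proportion of positive mice by segment. Growth from segments alone demonstrates carriage without detectable shedding. No growth anywhere means undetected at those sites and limits, and neither proves elimination nor confirms earlier fecal negatives. Base your diet comparison on the segment results, with time spent shedding reported separately.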